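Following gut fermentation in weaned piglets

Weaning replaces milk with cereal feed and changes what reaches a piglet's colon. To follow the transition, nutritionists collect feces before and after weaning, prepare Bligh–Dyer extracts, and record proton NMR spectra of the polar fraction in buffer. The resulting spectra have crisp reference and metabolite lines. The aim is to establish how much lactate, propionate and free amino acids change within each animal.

Crisp peaks can sit on a broad hump, probably from macromolecules that escape extraction. Direct integration counts that hump as metabolite, so a change in its height at weaning can imitate altered fermentation.

Plot all spectra on one scale and examine the valleys at 1–5 ppm. If they are raised or spread apart, rinse 3 kDa filters ten times to eliminate glycerol and ultrafilter the aqueous samples for 30 minutes at 14,000 × g and 4 °C.

Filtering everything is best, but matched aliquots from both stages can instead guide a subtraction. For each phased, unfiltered spectrum y, compute z(i) = y(i) − min[y(i−n), …, y(i+n)], with n = W/(Hz per point). Deduct the average of the first sixteenth of z, provided it is empty of signals.

The starting width, W = 175 Hz, suits rat material and may not suit pigs. Choose the single width that best reproduces the filtered baselines, omit the enlarged water region, and reintegrate. Require weaning effects to hold at adjacent widths and in filtrates. Accuracy remains unestablished, so confirm central findings by standard addition.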